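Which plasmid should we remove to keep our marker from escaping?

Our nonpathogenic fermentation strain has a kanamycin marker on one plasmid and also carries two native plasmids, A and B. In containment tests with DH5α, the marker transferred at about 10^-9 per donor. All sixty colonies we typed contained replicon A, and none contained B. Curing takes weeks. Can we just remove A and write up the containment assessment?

When transfer is that rare, the recipient can determine which products you see, even among recA⁻ laboratory E. coli. B might carry your marker into another strain. Labs disagree about how general this is, so check before curing. Mate the same donor cultures with counterselectable DH5α, HB101 and a non-K-12 strain, and compare 20–30 colonies from each.

Transform every product type into one plasmid-free host, then re-mate with a common recipient and the original. A large increase suggests efficient conjugation after a rare rearrangement, meaning that 10^-9 understates onward spread.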